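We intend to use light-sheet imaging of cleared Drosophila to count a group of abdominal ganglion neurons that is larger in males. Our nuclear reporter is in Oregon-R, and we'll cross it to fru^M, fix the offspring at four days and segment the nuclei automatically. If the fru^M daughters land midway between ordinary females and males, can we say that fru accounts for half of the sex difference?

You would be converting the effect of one genotype into the share owed to a gene. That works only if the genotype delivers the gene's whole effect, and an allele can deliver more or less depending on what is on the homologous chromosome.

In your daughters, that chromosome carries Oregon-R's wild-type fru. Among the brain's Tk-GAL4 neurons, fru^M/+ gives incomplete masculinization, whereas fru^M over the fru^4-40 deficiency gives the male number, with no extra FruM-producing copy. The cause is unknown, and the evidence covers just that class, so I can only suspect it in yours. Still, your half could be an underestimate.

Breed the deficiency into your reporter line and image fru^M/fru^4-40 females as an additional group. Include +/+, +/fru^4-40 and fru^M/fru^4-40 males to see whether the alleles themselves move the count, and make sure your labeling doesn't depend on fru^FLP, which partly disables the gene. If the new females reach the male number, the midway value reflected the allele combination. If they also stop short, a contribution from doublesex becomes more plausible.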